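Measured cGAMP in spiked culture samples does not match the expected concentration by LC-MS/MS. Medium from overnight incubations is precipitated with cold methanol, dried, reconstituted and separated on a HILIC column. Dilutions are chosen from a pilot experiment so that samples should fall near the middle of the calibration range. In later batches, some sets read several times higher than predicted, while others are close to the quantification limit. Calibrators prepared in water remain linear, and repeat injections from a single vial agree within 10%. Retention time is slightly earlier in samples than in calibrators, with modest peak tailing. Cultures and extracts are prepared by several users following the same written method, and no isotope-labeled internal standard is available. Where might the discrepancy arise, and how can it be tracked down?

My best bet is variable matrix effects, which water calibrators cannot correct. Earlier, tailing peaks fit salt loading or a solvent mismatch, while consistent reinjections argue against injector imprecision.

1. Medium salts survive methanol precipitation and alter ionization. Suppression changes with dilution, so a suppressed pilot could make later, more dilute samples read high. Use calibrators in extracted blank medium and one fixed dilution.
2. Users may differ in reconstitution or dilution. cGAMP dissolves poorly in high acetonitrile, so dissolve in water first, then add acetonitrile to the same percentage in samples and calibrators. Check spike calculations and dilution factors too.
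3. Serum or cellular ENPP1 may degrade cGAMP overnight, including in the pilot. Charcoal-stripped FBS can lack this activity, so cultures in it could read far above predictions from a pilot in ordinary FBS, while the reverse switch would read low. Check each lot in cell-free wells. Standardize serum type and lot, heat treatment, cell density and timing, and test an ENPP1 inhibitor.

First sort existing results by user, dilution, serum type and lot. Then have each user spike one shared medium before incubation, immediately before extraction and after reconstitution. An inaccurate final spike indicates matrix effects, additional loss in the middle spike indicates extraction, and further loss overnight indicates degradation.

Meanwhile, quantify existing extracts by standard addition. For future batches, add c-di-AMP with the methanol to track handling, although it will not fully correct suppression. If matrix effects persist, use weak anion exchange cleanup.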